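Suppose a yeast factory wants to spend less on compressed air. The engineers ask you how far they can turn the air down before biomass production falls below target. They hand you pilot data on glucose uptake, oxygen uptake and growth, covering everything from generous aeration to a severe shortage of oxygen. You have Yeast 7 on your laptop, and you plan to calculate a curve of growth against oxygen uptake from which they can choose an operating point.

Close reaction r_1117 before you calculate that curve. Set both of its bounds to zero, and keep them there in every condition.

Why that reaction? It carries aspartate across the mitochondrial membrane, and the model credits it to Agc1. But Agc1 is documented to transport glutamate and to exchange aspartate for glutamate, and the reaction as written has no known support. The optimizer builds a loop through it that probably yields energy without respiration. So even with correct uptakes, you predict too much growth when glucose is plentiful relative to oxygen, and you advise the factory to cut too much air.

Now enter the pilot measurements. Glucose goes on r_1714 and oxygen on r_1992, both with minus signs. You need both, since glucose alone gives you a straight line with no shift to fermentation. Maximize growth twice, once with the transporter closed and once with it open for comparison. Plot prediction minus measurement against the glucose-to-oxygen uptake ratio. You should see the right-hand end come down while the sound predictions stay put.

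What if that end is still high? One block may not be enough. Take your worst condition, hold growth at its optimum, and minimize the sum of absolute fluxes. We call this parsimonious flux balance analysis. It clears away idle cycling, so any loop left is probably helping growth. Look for internal fluxes that dwarf substrate uptake, and for oddly large exchanges. Read what each protein in the loop is known to do, block unsupported reactions one at a time, and rerun every condition.

Only now may you tune ATP maintenance or rescale, because neither repairs a network. Inspect slope and residuals, since correlation is blind to errors of scale. Then draw the engineers their curve, and stop it short of zero oxygen, where this correction has not been tested.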